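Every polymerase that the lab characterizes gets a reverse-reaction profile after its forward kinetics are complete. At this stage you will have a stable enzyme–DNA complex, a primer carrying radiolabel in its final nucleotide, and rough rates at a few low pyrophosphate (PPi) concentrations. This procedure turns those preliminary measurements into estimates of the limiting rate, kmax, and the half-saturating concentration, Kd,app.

1. Choose concentrations up to twice the expected Kd,app, even beyond the Mg-PPi solubility limit of about 5 mM. A truncated series defines the plateau poorly.
2. Watch a mock reaction for turbidity. Solid takes roughly 30 seconds to appear, and you can proceed only if several half-lives pass sooner.
3. Load PPi into the magnesium-free enzyme–DNA solution, having confirmed that it cannot bind without metal. Separation keeps precipitation from starting early.
4. Start with Mg²⁺ plus about 20 µM unlabeled matching dNTP, which stops label returning and the primer shortening further.
5. Extract single-exponential rates and fit k = kmax[PPi]/(Kd,app + [PPi]). Omit metal-occupancy factors when another step limits the rate, because fast chemistry can slow somewhat unnoticed, even with PPi almost matching total Mg²⁺.
6. Investigate deviations. Late stalling suggests precipitate, whereas slower starts at high PPi warrant testing more Mg²⁺.
7. Record the constants as apparent, since translocation and possibly metal depletion affect them.

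Experience is limited to one enzyme under one condition. Revalidate whenever chemistry is limiting or PPi exceeds total Mg²⁺.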